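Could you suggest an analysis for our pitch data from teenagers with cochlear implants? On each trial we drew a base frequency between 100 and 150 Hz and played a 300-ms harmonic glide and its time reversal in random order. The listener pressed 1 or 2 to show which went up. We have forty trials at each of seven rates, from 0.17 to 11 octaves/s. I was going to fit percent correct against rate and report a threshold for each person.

People judging a glide's direction are swayed by its overall height, and tend to hear high sounds as going up. This causes trouble when they label a lone glide whose pitch range changes between trials, because height then pushes them toward one answer.

Your listeners chose between a glide and its own reversal. Both cover the same frequencies, so a high base or a wide excursion raises both alternatives equally. Your ordinary two-interval analysis is appropriate, and you need no new testing.

1. Calculate each teenager's proportion correct at every rate, pooling over base frequency.
2. Fit a Weibull function of log rate by binomial maximum likelihood, with chance at 50%. Estimate the upper plateau generously, since young implant users often level off well short of perfect.
3. Read everyone's threshold at the same stated criterion. A low one, such as 65% correct, stays further from those plateaus.
4. Bootstrap the trials for confidence intervals, and list any curve that never reaches the criterion as unmeasurable.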